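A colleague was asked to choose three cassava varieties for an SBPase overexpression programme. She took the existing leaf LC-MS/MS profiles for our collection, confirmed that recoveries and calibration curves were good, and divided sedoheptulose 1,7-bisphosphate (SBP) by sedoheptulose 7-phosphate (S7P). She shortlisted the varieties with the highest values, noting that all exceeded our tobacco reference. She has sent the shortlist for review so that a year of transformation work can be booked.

Hold the booking until you have measured what fraction of each candidate's SBP labels in ¹³CO₂. In cassava, expect something like half the peak to be uninvolved in the cycle. It could be a separate store of SBP or a compound that behaves identically in the instrument, and good recoveries exclude neither. Tobacco has not shown this behaviour, so the contrast with the reference may be misleading. The excess has not been compared across varieties, so halving every value would not validate the shortlist.

I would revise the selection as follows.

1. Include the shortlisted varieties, their plausible rivals and tobacco. Give each humidified air with ¹³CO₂ at the ambient level, keeping growth light and temperature.
2. Collect unlabelled controls and a freeze-clamped series spanning ten seconds to sixty minutes, never shading the leaf.
3. Quantify every isotopologue of the cycle intermediates and remove the natural-abundance contribution. For a compound with n carbons, enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the proportion carrying i labelled atoms.
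4. Inspect where the curves level off. Keep total SBP wherever it tracks the other intermediates. Unlabelled SBP persisting beside heavily labelled S7P calls for correction. Weak labelling everywhere calls for checking the gas line and photosynthesis.
5. Take f ≈ 1 − m₀ at the plateau, and compare it with E relative to well-labelled intermediates. Rank again on (SBP × f_SBP)/(S7P × f_S7P), showing the old ranking too. This is a reasoned estimate that treats the active pool as fully renewed and the remainder as untouched.
6. Check whether the candidates' wider profiles still stand out once SBP is omitted. If labelling is impossible, rely on that evidence and call the ratio unvalidated.

Even the revised list only identifies candidates. Before committing the whole year, plan a pilot that changes SBPase activity and measures the response of assimilation.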